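In at least one size-structured plankton model of a coastal upwelling region, using globally calibrated rates, diatoms remain the scarcest phytoplankton group when all grazers share one low-prey refuge, whether Ivlev, sigmoid or a fixed feeding threshold. Tiny cyanobacteria lead regional phytoplankton biomass for most or all of the year. Diatoms also barely occur without a refuge. Letting the threshold rise with grazer volume shifts biomass to diatoms and small eukaryotes and, with the settings below, makes diatoms dominate the coast.

Keeping a shared refuge and judging the model by chlorophyll risks accepting the wrong community. Sigmoid, fixed-threshold and size-dependent forms all match chlorophyll better than a plain Ivlev refuge or none, yet only the size-dependent form lets diatoms dominate anywhere.

1. By default, compare coastal biomass by group with local observations. If diatoms are about right, leave the refuge alone.
2. If diatoms are too scarce, give each grazer a threshold T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. Raising a shared threshold, even to 1 mmol C/m³, leaves diatoms scarcest.
3. Scale each grazer's maximum grazing rate by X/(X + k)·(1 − exp(−ΛX)), with X = max(F − T, 0) and Λ = 1 m³/mmol C. Here F is preference-weighted total prey and k is the half-saturation constant. This replaces only the saturation and refuge factors in the grazing term. Expect fewer zooplankton classes, mainly nano- and microzooplankton instead of the large grazers that dominate under a plain Ivlev refuge. The largest diatoms remain absent.
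4. Rerun once with only the refuge changed. If the full model is costly, use a coastal box or column supplied with upwelled nutrients. Compare diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and zooplankton sizes with the matching shared-refuge run and observations.

The shift to diatoms and small eukaryotes holds in a California Current model with a coefficient of either 0.012 or 0.025, and reportedly changes little with wider or asymmetric prey preferences. It is unproven in other regions and models, so let the rerun decide there. Prefer 0.012, which appears closer to the few known feeding thresholds. If the zooplankton-to-phytoplankton ratio is too low, try 0.025, which raises it and favors slightly larger plankton.

If diatoms recover and the other measures, including the expected scarcity of large zooplankton, are acceptable for your purpose, keep the size-dependent threshold. Otherwise, examine nutrient supply, growth and grazing rates, prey switching and mortality.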